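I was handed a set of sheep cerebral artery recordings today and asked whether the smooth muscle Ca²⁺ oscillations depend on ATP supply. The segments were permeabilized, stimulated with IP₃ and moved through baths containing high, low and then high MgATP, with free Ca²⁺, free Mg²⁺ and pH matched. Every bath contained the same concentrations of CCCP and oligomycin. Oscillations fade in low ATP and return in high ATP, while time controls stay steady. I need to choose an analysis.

Oscillations can fade under oligomycin without ATP being responsible, because blocking the synthase can keep the respiratory chain reduced and raise reactive oxygen species. That matters whenever adding the drug stands in for lowering ATP. The literature is divided, so in such an experiment I would check for myself with a mitochondrial antioxidant and oxidant measurements.

Is that what I have here? The inhibitors were identical in every bath, including those in which the cells oscillated well, and ATP was set directly through the permeabilized membrane. No comparison involves adding oligomycin, so its side effects cannot be what distinguishes the conditions. Recovery and steady time controls also argue against accumulating damage. I don't need an antioxidant series.

I'll do the ordinary analysis. I'll extract spike frequency and amplitude, calculate 1 − low/high for each segment, average within each sheep, and compare that with the matching time controls. I'll show recovery alongside it. If the difference holds across animals, I'll report that oscillations in this permeabilized preparation depend on supplied ATP.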